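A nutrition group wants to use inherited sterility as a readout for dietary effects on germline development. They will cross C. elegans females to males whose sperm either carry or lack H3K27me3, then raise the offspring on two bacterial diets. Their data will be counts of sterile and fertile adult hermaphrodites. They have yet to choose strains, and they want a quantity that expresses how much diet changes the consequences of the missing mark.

Every sterile fraction reflects the mother's background and the rearing conditions as well as the sperm. For one offspring genotype, define

D = (sterile/scored with unmarked sperm) − (sterile/scored with marked sperm).

The dietary effect is D(test diet) − D(standard diet). Detecting protection therefore requires a large baseline D. That reportedly occurs only with mothers that are both mes-3/+ and fem-2(ts). Convenient fog-2 mothers could bring both terms near zero, making a protective diet look inactive.

The design follows from this. Maintain mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C. Shift L4s to 24 °C and select GFP-positive daughters that cannot self. Cross them to GFP-negative males for unmarked sperm, or to heterozygous brothers for marked sperm, all raised at 15 °C. Mate and rear at 15 °C, and estimate D for each genotype in at least three independent experiments.

On standard food, D should exceed one half even in heterozygotes. A baseline near zero thus points to background or temperature before zygotic rescue. Evidence for the background requirement is limited, so check any substitute against this cross.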